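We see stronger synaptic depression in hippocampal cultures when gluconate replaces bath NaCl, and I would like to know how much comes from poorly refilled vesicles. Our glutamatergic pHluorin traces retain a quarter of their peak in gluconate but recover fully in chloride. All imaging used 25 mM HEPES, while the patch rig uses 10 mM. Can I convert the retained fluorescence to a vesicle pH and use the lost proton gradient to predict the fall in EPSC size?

You cannot carry that pH over to the patch recordings yet. Vesicles trap bath buffer as they recycle, and when chloride is scarce, their final pH becomes sensitive to it. The suggested reason is that chloride efflux supports the glutamate uptake that balances pumped charge, so without it proton delivery runs short. Your plateau could be smaller or absent at 10 mM HEPES. Even matching the rigs would not show that chloride alone caused it.

First, and above all, repeat the imaging with chloride, gluconate and non-buffering methanesulfonate, each at 5 and 25 mM HEPES. Include your patch solutions too. Keep methanesulfonate even though gluconate's calculated buffering looks trivial, since that calculation may not capture its whole effect. Iodide is unsuitable because many chloride pathways conduct it.

Second, introduce each solution shortly before recording so that the cytosol changes little, and set aside boutons that take up a luminal VGAT antibody.

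Third, scale responses between baseline and the last stimulus, because substitution shrinks them. Fit P + (1 − P)exp(−t/τ), leaving P free.

Fourth, obtain the acidification rate by switching quickly to pH 5.25 MES saline after stimulation and fitting the surviving fluorescence, sampled at about 5 Hz. A quench without stimulation supplies background and switching time. Room-temperature controls should give a time constant of about 5 seconds.

Fifth, calculate pH only for plateaus that resist the quench. With f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), take q = f(5.6) + P × [f(7.3) − f(5.6)] and pH = 7.09 − log10(1/q − 1)/1.35.

If weaker buffering restores the endpoint but not the speed, test delayed refilling as the explanation for depression, recording EPSCs in those same solutions. The probe does not measure glutamate content. If no condition removes the plateau, check retrieval and free calcium, which gluconate binds, before concluding that chloride is required. This buffer sensitivity has only a small evidence base, so confirm it in your cultures before predicting currents.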